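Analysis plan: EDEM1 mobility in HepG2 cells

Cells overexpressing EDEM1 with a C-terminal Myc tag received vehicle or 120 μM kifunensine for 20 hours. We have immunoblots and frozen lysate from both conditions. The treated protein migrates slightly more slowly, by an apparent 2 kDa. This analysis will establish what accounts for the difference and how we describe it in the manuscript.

Ordinarily, such a shift is assigned to retained mannose because the size fits. However, an uncleaved signal sequence weighs about as much, and EDEM1 sheds its own slowly. Limited evidence indicates that its shift can outlast deglycosylation after prolonged treatment.

We will therefore compare denatured vehicle and treated samples on a single gel, before and after verified complete PNGase F digestion. If the digested bands align, we will credit N-glycans. If they stay apart, we will report that mannose alone cannot explain the shift and offer delayed signal cleavage only as a hypothesis.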